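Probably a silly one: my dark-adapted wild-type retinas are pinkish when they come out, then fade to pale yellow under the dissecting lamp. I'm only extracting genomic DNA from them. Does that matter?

No, it doesn't matter for genomic DNA. You're watching rhodopsin bleach: the dark-adapted pigment is pink, and light converts it to yellowish and eventually colorless products. That's what a healthy retina should do, and it won't affect your yield or DNA quality.

Carry on under the lamp, and put the retinas straight into lysis buffer or freeze them. Unless something else from those animals requires it, you can skip the dark adaptation too.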